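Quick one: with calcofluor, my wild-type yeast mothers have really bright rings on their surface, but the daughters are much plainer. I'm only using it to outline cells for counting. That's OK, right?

Yes, that's normal, and it's fine for counting. The bright rings are bud scars, which are rich in the chitin that calcofluor binds. A mother gains one with every division, while a new daughter has only a faint birth scar.

The one thing to watch is that you don't miss the dimmer daughters. Set the exposure so their outlines are clear, even if the scars saturate a little. If you count automatically, threshold on the faint walls, fill holes and use a minimum size so that scars aren't counted as separate objects. Checking a few fields against brightfield will tell you whether you're catching everything. It also helps to settle on one rule for buds, such as counting any attached bud with its mother, and to sonicate briefly if clumps make that hard to apply.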